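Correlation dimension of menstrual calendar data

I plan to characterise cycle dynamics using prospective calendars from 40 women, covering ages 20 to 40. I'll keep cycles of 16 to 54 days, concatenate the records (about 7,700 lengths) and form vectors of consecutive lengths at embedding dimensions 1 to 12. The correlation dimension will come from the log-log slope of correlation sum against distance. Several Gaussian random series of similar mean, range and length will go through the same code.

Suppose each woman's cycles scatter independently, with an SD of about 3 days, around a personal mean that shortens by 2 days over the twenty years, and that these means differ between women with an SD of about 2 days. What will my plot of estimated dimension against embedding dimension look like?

Let's start by drawing one woman's vectors. Her cycles scatter independently, so in m dimensions we get a round cloud with an SD of 3 days along every axis. It fills all m dimensions. Now we add the other women, whose clouds sit at different points along the main diagonal. Ageing slides each cloud along that same line, but a 2-day drift contributes an SD of only about 0.6 days.

Could that structure, which the Gaussian controls lack, mimic a low-dimensional attractor? At m = 12, we have a variance along the diagonal of roughly 9 + 12 × 4.3, giving an SD near 8 days, while the other eleven directions keep their 3 days. To look like a line, the cloud would have to be far longer than it is wide, and ours is stretched only about 2.6-fold. That lowers the slope at large distances, but close pairs still see scatter in every direction.

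Next we ask how small a distance we can probe. We have about 30 million pairs, yet close ones become scarce at high m, pushing our fit towards radii where the cloud's finite size lowers the slope. The controls suffer this too. Whole-day recording also produces ties and steps, especially at low m, so we should round the controls likewise and fit above the smallest steps, over matched ranges of the correlation sum.

So we should see a curve that keeps climbing, near the identity line at first and increasingly below it, with no low-dimensional plateau. At m = 12 it might reach roughly 8 to 10, depending on the fitting range. The Gaussian curves will look much the same, probably sitting slightly higher. That modest gap would reflect the differences in personal means, and shuffling cycles within each woman should reproduce our curve almost exactly.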